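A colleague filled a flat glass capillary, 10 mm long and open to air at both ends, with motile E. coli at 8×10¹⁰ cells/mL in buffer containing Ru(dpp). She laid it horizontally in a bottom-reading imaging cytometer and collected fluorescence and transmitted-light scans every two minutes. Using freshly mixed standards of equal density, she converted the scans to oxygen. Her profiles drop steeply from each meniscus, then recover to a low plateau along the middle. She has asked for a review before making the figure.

The recovery in the middle has no oxygen source, because glass admits none and the cells near each end consume what enters. At this density, oxygen penetrates only about 300 µm. Further in, cells stop swimming and sink onto the wall through which the cytometer looks. Their layer scatters light, and the dimmed dye is read as oxygenated. Freshly mixed standards have no sediment, so matching their density does not reliably help. A transmitted-light correction may also fail because it averages over depth.

She should redo the analysis as follows.

1. Outline the dense middle stretch in every transmitted-light scan, since its boundaries can move. Confirm under a microscope that its cells are immotile.
2. Mask that stretch and label it as inferred anoxic.
3. Convert only the motile end zones, using c/c_sat = (F₀/F − 1)/(F₀ − 1). Here F is background-corrected intensity relative to the air standard, and F₀ is its anoxic value.
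4. Flag any dense band at each meniscus, and check that oxygen approaches zero at the mask.

Measuring the middle directly would need a readout less sensitive to scattering, such as lifetime imaging.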